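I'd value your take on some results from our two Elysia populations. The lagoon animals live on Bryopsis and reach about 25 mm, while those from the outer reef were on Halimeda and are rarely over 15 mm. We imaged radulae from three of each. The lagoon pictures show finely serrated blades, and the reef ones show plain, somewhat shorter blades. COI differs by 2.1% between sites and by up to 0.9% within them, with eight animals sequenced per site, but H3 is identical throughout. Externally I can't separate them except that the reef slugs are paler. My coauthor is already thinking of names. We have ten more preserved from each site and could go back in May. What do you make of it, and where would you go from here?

My best bet is one species with some population structure and diet-related teeth, so I'd hold off on names. Tooth shape can change with food in sacoglossans, and host, site and body size are all confounded here. Diet could also explain the colour and size. The COI gap is interesting, but 2.1% falls within the variation of some Elysia species, while H3 is too conserved to rule out a recent split.

I'd proceed in this order:

1. Check that the plain blades really are plain, since residue, wear or soft focus can hide serrations. One radula can also carry both states, even a plain active tooth with a serrated older one. Reimage all six by SEM at matching settings, scoring every accessible, fully formed tooth in both limbs by position. View them side-on and tilt before accepting an edge as plain. How often radulae are mixed is unknown, but if yours are, report it and don't separate species on serration alone.
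2. Prepare radulae from the remaining animals, saving tissue first. Score them blind in the same way and plot tooth length against body length, comparing similar sizes. Examine dorsal vessels and penial anatomy too.
3. Sequence COI from those same individuals, add a faster nuclear marker such as ITS2, and compare with described species.
4. In May, search for both algae at both sites, and record egg masses and larval type. Rear juveniles on each host for several weeks, then examine newly formed teeth.

If the teeth follow the diet, you have a good plasticity paper. If differences persist on the same food and match nuclear or reproductive differences, especially where both forms coexist, your coauthor has a case.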